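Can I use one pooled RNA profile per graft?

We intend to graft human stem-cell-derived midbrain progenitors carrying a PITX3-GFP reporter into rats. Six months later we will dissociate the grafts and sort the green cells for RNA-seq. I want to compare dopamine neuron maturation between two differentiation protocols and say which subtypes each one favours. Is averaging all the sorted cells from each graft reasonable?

Sequence the cells individually, pool only clusters that express TH, and get subtype proportions from graft sections. PITX3-positive cells with little TH do occur in grafts, so an overall average could make a difference in cell mixture look like a difference in maturation.

In adult heterozygous Pitx3-eGFP mice, papain dissociation and sorting can yield over half transporter-low cells, compared with an estimated tenth in tissue. Roughly half of that sorted group lacks dopamine markers. The size of any such skew in human grafts is unsettled, so check for it and don't borrow the mouse fractions as corrections.

Stain a sorted aliquot and sections from grafts of the same age identically for TH and SLC6A3 mRNA. Score every cell with GFP protein, including double negatives. A much larger SLC6A3-low share after sorting points to isolation, although it cannot identify the step responsible.

If TH-negative cells prove rare under both protocols, you can pool the whole sort and state its purity. Otherwise, compare maturation within the TH-expressing clusters.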